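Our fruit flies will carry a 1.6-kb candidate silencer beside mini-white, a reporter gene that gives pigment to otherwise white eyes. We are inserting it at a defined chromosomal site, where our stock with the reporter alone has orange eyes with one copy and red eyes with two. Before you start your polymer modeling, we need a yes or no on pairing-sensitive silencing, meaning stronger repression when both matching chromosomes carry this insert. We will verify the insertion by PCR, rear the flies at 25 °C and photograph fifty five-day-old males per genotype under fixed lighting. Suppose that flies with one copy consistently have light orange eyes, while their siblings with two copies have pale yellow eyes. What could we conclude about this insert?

Two copies of the reporter alone darken the eye from orange to red, as expected from doubling gene dosage. With the candidate attached, two copies instead give less pigment than one. If each copy were repressed equally in both genotypes, the homozygotes would still be darker. Their paler eyes imply that output per copy has fallen by more than half.

Pigment is not a perfectly linear measure of expression, and photographs add their own distortion. Both can compress or stretch a difference, but neither should reverse its direction. Age, sex and temperature also influence eye color, yet all are matched, and a consistent difference across fifty males per genotype leaves little room for chance.

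The insertion site need not be entirely neutral, since neighboring chromatin could contribute some repression. The reporter-only stock shows, however, that the site does not produce this reversal by itself. Any cooperation between the site and the candidate would limit generalization to other locations without altering the answer here. Similarly, the light orange color of single-copy flies suggests some repression without a partner, which is compatible with stronger repression when a partner is present.

Making the insert homozygous also makes linked DNA homozygous, so a recessive eye-color mutation could in principle imitate the result. It would have to be absent from the reporter-only stock, travel consistently with the insert and be strong enough to turn an expected dark orange or red eye pale yellow. Nothing described points to that coincidence, and comparing siblings evens out unlinked background. Eye color does not directly demonstrate physical contact between the chromosomes, but the stated definition asks only whether repression is stronger when both carry the insert.

The answer would be yes, with high confidence. At this site and under these rearing conditions, the 1.6-kb insert confers pairing-sensitive silencing on mini-white, and the polymer modeling can proceed on that basis.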